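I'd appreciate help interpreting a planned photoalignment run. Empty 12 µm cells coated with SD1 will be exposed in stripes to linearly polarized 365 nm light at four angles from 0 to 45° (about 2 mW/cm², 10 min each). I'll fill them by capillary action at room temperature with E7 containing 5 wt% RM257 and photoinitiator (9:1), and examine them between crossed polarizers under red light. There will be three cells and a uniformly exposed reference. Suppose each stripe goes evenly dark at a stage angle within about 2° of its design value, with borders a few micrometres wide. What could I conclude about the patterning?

Let's begin with the dose. We deliver 2 mW/cm² for 600 seconds, or 1.2 J/cm² per exposure, which is a reasonable amount for aligning SD1. The films are thin, so both surfaces of the empty cell receive the same pattern. The monomer arrives afterwards, and red light should neither cure it nor rewrite the dye.

Now we fill in the nematic phase, where flow could leave its own alignment. Filling takes roughly minutes. Once it stops, the director relaxes in a time set by viscosity times gap squared, divided by π² times the elastic constant. With roughly 0.2 Pa·s, 12 µm and 10 pN, we get about 0.3 seconds. Only trapped defects or surface memory would last, and these would show as streaks, lines or a bias towards the filling direction. Even extinction within 2° at all four angles leaves little room for them.

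Could the monomer separate on the way in? We have about 4.5% dissolved RM257, far more than a molecular layer on the walls could remove from a 12 µm gap. It also diffuses across that gap in roughly ten seconds. Any modest variation along the cell would mainly alter retardation, leaving the extinction angle alone.

For the borders, we expect elasticity to smooth an abrupt surface change over roughly the gap divided by π, or 4 µm. A few micrometres is therefore about what a well-written boundary should give.

We can conclude that the written pattern has transferred faithfully to the liquid crystal, giving uniform, essentially untwisted domains with in-plane axes accurate to about 2° and borders near the elastic limit. Extinction repeats every 90°, so a retardation plate would confirm that the director lies perpendicular to the writing polarization, as expected for SD1. These observations do not measure pretilt or show that the pattern survives later UV curing.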